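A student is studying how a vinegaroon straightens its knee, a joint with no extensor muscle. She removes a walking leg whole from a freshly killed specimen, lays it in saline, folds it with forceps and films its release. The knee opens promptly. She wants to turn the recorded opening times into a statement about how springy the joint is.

Reading those times as springiness could credit the joint with work done by fluid. Folding reduces the leg's internal volume. If a narrow coxa, the basal segment, restricts escape, hemolymph pressure rises. Therefore, opening torque = elastic torque + pressure torque, even after detachment.

To separate the terms, let the fluid escape. Remove the coxa and repeat the same fold; abrupt slowing implicates pressure. Then cut midway through both segments flanking the knee, leaving them open. Pressure torque is now negligible, so fast opening supports elasticity. This test is qualitative, and apportioning force requires torque measurements at controlled pressures.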